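Shuffling a bacterial genome is meant to show how many guanine-rich motifs chance would produce. In guanine-poor genomes, however, wholesale shuffling erases local guanine-rich patches, which generate motifs by themselves, so the real sequence looks enriched. Shuffling within short windows preserves them. A fair comparison holds steady whatever else drives the count.

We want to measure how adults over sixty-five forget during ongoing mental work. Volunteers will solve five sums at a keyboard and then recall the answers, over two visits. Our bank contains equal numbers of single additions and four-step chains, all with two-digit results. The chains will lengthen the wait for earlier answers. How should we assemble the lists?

Here the material that sets the delay also supplies the things remembered. If it affects their memorability, conditions holding easier items gain an unearned advantage, as patchy DNA does. With a fixed quota of chains per list, answers followed by many chains would tend to come from single additions, and forgetting could be understated.

Children recall multi-step answers worse even with position balanced, although an answer's own calculation doesn't prolong its storage. In adults this is only a suspicion, so build lists that test it.

1. Choose each sum's length independently, allowing zero to five chains.
2. Counterbalance orders across visits.
3. Model recall by volunteer, position, visit, own length and number of later chains.
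4. Report the own-length cost separately. A clear cost would suggest that fixed-quota lists would mask forgetting in these adults too.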